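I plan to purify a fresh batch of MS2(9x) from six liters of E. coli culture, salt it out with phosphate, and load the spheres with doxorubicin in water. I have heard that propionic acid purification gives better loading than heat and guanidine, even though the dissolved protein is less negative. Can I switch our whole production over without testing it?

Start with the acid route, but check your batch before committing production. Spheres about twice as negative, holding roughly 70% more drug, are established for only one batch and one loading recipe. Altered packing is the likely cause, although this route skips DNase and residual nucleic acid could also bind doxorubicin. Read A260/A280, and if the stock is contaminated, try nuclease and remove the fragments. Then compare routes by incubating 1 mg of spheres overnight in 1 ml of 25 µg/ml drug. Switch once spheres from clean acid stock leave less drug in the supernatant.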